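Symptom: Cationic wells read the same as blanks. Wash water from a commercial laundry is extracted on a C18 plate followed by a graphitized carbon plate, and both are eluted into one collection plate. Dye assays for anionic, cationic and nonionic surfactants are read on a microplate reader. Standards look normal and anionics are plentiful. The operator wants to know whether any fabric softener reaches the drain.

Likely cause: The shared collection plate remixes classes that the sorbents had partly separated. Anionics, mainly from C18, can completely hide cationics, mainly from carbon. Cationics can also inflate nonionic readings.

Remedy: Extract fresh water and give each sorbent its own collection plate. Dry, redissolve and run all three assays on both extracts. For each class, multiply each blank-corrected concentration by its extract volume, add the two amounts, and divide by the sample volume.

Check: Spike a replicate of each extract with cationic standard. Poor recovery suggests remaining masking, so softener could still be present.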